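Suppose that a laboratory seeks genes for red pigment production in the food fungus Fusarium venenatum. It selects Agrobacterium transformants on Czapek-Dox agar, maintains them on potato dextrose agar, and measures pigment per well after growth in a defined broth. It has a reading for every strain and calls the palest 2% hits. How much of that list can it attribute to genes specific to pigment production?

Follow N transformants through the procedure. A fraction f need a nutrient missing from minimal medium. Setting f to zero is unjustified, because bacteria and untransformed hyphae on selection plates may feed them, although that mechanism is unproven. Rich agar then preserves all Nf strains.

If each scores as pale with probability p, they contribute Nfp hits. With an overall hit rate h, there are Nh hits, so their share is f × p / h.

Pigment requires growth, so p approaches one in broth lacking the nutrient. At h = 0.02, the screen concentrates them fiftyfold. A hypothetical f of 0.005 would supply a quarter of the hits.

Pigment readings cannot reveal f, so the hits need testing. Obtain bacteria-free, single-spore cultures on rich agar. Spot equal numbers of washed spores separately on rich, antibiotic-free Czapek-Dox and screening media, and compare them with the parent after a week. Where only rich medium supports good growth, try pooled and then single nutrients. Recovery of both biomass and pigment points to a nutritional cause. Confirm pigment genes by complementation or independent deletion.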